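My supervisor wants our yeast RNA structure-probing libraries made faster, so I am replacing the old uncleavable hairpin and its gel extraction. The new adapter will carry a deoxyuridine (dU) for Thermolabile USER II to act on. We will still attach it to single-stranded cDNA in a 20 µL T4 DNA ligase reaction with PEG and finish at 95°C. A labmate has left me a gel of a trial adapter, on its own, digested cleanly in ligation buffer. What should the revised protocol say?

That gel tells me the adapter can be cut, but it says little about my real substrate in its real surroundings. In a finished, heat-inactivated ligation, I should expect about 90% of the product to stay closed, even after twofold dilution. Moving it into fresh buffer first gives something like eightfold more opened template, with the modest column loss already counted. Since closed hairpins are poor PCR templates, a one-tube shortcut would sacrifice library diversity. The protocol must therefore read as follows.

1. Use an adapter whose dU is within the stem, because the loop is a poorer place for cleavage.
2. Let the heated ligation cool, and make it up to 50 µL with water.
3. **Clean it up before digestion**, using RNA Clean & Concentrator or another silica column suited to short single strands. Collect it in 16 µL of water.
4. Mix in 2 µL each of 10× CutSmart and USER II (1 U/µL), and hold at 37°C for 15 minutes.
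5. Run another column in place of the old gel extraction, removing most of the cut adapter that could dimerize with primers.
6. Find the cycle number afresh, because the old one will probably overamplify.

My validation has to use ligated material. I will ligate, heat and process a fixed-length stand-in for cDNA, then compare equal loads with and without digestion by denaturing electrophoresis. Cleavage equals 1 − (treated / untreated), measured on the intact ligation band. A separate oligonucleotide of product size will tell me column recovery, which could fall at trace amounts. Multiplying cDNA input by ligation efficiency, both recoveries and cleavage will estimate what reaches PCR in usable form.

I will not blame PEG in the write-up, since cleanup changes several things at once and the cause is unknown. Nor will I offer extra enzyme or time as an alternative, since neither is proven.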